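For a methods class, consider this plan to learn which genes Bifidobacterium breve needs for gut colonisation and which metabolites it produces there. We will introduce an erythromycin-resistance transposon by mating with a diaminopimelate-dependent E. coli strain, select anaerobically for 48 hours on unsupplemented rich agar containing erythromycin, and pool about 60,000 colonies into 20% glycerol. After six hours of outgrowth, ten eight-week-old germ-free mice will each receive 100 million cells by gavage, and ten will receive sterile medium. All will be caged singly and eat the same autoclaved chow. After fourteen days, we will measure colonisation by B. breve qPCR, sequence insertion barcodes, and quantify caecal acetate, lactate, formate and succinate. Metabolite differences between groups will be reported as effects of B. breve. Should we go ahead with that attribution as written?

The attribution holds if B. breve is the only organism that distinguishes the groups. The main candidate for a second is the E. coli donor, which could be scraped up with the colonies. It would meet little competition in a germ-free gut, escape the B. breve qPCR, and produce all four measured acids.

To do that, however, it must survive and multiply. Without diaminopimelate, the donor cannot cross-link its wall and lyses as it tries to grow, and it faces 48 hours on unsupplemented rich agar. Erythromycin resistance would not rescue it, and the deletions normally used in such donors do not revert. But does starvation remove every donor cell? Cells that are not growing need not lyse, dead neighbours may release diaminopimelate, and a rare cell might bypass the requirement without reverting. Pooling 60,000 colonies collects whatever lies between them, and no later step tests purity. Any survivor able to grow would then have fourteen days in a gut with no established flora, so a small starting number is no assurance.

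None of this shows that carryover will occur, or how much it would alter the acids. It does show that the plan could not tell a mixed colonisation from a pure one, since the controls receive no donor and the qPCR cannot see it.

The attribution should therefore wait on two checks. Plate the outgrown inoculum aerobically, which excludes B. breve, with and without diaminopimelate. Then run E. coli-specific qPCR on day-fourteen caecal DNA from both groups, even if the plates were clear. If both are negative, the differences can be reported with good confidence as effects of B. breve colonisation, stating the detection limit. If the mice carry E. coli, they must be reported as effects of a mixed exposure.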